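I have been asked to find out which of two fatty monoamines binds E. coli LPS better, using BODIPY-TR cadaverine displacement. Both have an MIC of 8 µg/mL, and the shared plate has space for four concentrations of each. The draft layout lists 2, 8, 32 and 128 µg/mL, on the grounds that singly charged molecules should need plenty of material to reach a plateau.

A ranking taken from those top doses could come out backwards. Such amines can release substantial probe at a quarter of the MIC, yet lose signal from about twice the MIC, probably through quenching in mixed micelles with LPS. An LPS-free control would miss that. I will use 1, 2, 4 and 8 µg/mL and compare the rising responses at equal molarity. Since this window rests on little evidence, I will first titrate one amine to 32 µg/mL with LPS present and lower the series if it peaks early.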